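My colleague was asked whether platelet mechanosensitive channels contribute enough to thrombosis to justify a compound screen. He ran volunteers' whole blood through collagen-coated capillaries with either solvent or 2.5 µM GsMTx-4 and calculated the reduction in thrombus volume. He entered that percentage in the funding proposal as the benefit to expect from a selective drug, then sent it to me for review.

Rerun the comparison with 1 µM NF449 in both samples, fully blocking P2X1, before committing any money. This ATP receptor helps build thrombi in whole blood, and 2.5 µM GsMTx-4 suppresses its calcium responses by about two fifths. A selective drug would lack that extra action, so the proposal may promise too much.

Base the decision on 100 × (1 − NG/N) for each volunteer, where N is the volume with NF449 alone and NG is the volume with both agents. Describe it as the share removed by GsMTx-4 under P2X1 blockade.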